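In *Mycobacterium smegmatis* treated with the oxidant cumene hydroperoxide, β-galactosidase activity from a lacZ reporter of the *ahpC* promoter understates the mRNA response. With the normal promoter, activity still rises. With a derepressed, already highly active version, it dips slightly while lacZ mRNA edges up. The usual measure of promoter induction, treated divided by untreated activity, can therefore miss a response. Solvent controls and promoterless vectors won't reveal this.

In extracts of this bacterium, an hour with plumbagin, hydrogen peroxide or ascorbate lowers the activity of enzyme already made. Similar inactivation is one possible explanation for the low readings with cumene hydroperoxide in cells. Alternatively, slowed translation and a pool of stable, pre-existing enzyme could make activity lag behind mRNA.

Whether the shortfall extends to other oxidants in cells, or to other promoters, organisms or protein reporters, isn't established. Check before ranking agents, comparing doses or interpreting a flat or falling signal.

1. Start with the cheapest test. Split an extract of untreated, LacZ-expressing cells, and incubate it with each agent or its solvent for the planned exposure time. Assay alongside agent-only blanks. If activity falls, use mRNA for that agent, or try a lower dose and retest.
2. If activity holds, test intact cells, since an extract cannot reveal problems with making the enzyme. Measure activity and lacZ mRNA from the same treated and control flasks, using at least three independent cultures. Measuring mRNA exposes a rise that the enzyme misses, though it does not identify the cause.
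3. For quantitative RT-PCR, use a reference transcript that stays steady under treatment, and include controls without reverse transcriptase to detect DNA. Calculate ΔCt = Ct(target) − Ct(reference), where Ct is the threshold cycle. With near-perfect amplification efficiency, mRNA fold change is 2^(ΔCt control − ΔCt treated).
4. Compare this with the fold change in background-subtracted activity per milligram of protein. If they agree within replicate scatter tight enough to reveal a difference that matters, use the enzyme at that dose and time. Otherwise, use mRNA.

Quantitative RT-PCR of the native transcript is a workable way to compare several agents. The native protein need not rise by the same factor, so measure the protein if that is your question.

The usual enzyme assay remains appropriate for comparing promoter variants without oxidant, or for showing that a promoter is induced when activity clearly rises. To say how strongly an oxidant induces transcription, use mRNA unless the enzyme has passed both checks under your conditions.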